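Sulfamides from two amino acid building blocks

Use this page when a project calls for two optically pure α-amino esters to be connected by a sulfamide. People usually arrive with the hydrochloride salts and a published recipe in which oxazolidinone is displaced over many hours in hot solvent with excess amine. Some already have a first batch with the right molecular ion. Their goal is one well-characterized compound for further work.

Each stereocentre carries an acidic hydrogen, and that recipe exposes it to hot base. Diastereomers of identical mass can result. Support for this is limited to aspartate and glutamate derivatives, so always measure your own product.

1. Heat one salt, 2 M in acetonitrile, with sulfuryl chloride (3.3 equivalents) at 60 °C to reflux for 24 hours, trapping acidic gases. Leave out base, since this removes the suspected cause. Test sulfur-containing or electron-rich aromatic substrates on a small scale, as they may be attacked.
2. Evaporate, stir with ether for an hour and filter to remove insoluble material. Concentrate to obtain the sulfamoyl chloride.
3. Dissolve it at 0.14 M in dichloromethane with the other salt (1.1 equivalents). Cool in ice before adding triethylamine, to protect the stereocentres. Neutralizing all the acid requires about 2.1 equivalents.
4. Allow just 30 minutes at room temperature, to limit contact with base. Wash with 1 M hydrochloric acid and brine, then chromatograph.
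5. Examine crude and purified material, because chromatography can alter the ratio. Treat paired carbon signals as a possible diastereomer, and quantify by HPLC. Spike with a reference having one partner inverted, since a single peak could hide both.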